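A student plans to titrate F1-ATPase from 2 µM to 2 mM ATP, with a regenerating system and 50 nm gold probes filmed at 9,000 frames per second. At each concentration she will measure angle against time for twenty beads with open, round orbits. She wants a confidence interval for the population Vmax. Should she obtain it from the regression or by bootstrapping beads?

Either interval would describe a sample that has already passed an entrance test. If real cases of one type cannot pass, statistics on the survivors will never reveal them. Antibody assays that demand 50% inhibition similarly overlook every virus strain on which real inhibition levels off lower.

Here the test is an open orbit, which most true rotors may fail. It is a particular feature of this assay that the passing beads can be slow. Her interval could sit tightly around a value some 20% too low, with unremarkable residuals and Km.

She should first select and measure rotors by directional power, since extending angle tracking to noisy beads would undercount revolutions. For every single bead, she computes the spectrum of x + iy and divides net forward power by total power, omitting drift frequencies. Starting cutoffs are 0.15 overall and 0.2 during spinning, raised until almost no bead passes without ATP. A Gaussian fitted to the forward-minus-reverse spectrum gives each speed. These are the speeds to bootstrap, refitting the kinetics each time.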